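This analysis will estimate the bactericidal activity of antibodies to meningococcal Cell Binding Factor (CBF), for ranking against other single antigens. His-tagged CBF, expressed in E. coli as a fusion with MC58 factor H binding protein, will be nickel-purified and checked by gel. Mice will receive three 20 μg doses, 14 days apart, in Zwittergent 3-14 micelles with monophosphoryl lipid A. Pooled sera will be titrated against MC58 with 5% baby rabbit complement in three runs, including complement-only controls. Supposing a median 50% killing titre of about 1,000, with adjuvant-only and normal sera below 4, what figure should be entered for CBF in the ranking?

Negative adjuvant-only and normal sera, together with good survival in complement alone, would show that killing depends on antibodies raised by the injected protein. They would not show which part of that protein the antibodies recognise.

That distinction matters here because the fusion partner, factor H binding protein (fHbp), is itself a potent bactericidal antigen and a component of licensed meningococcal vaccines. MC58 expresses it strongly, and the version in the fusion matches the test strain exactly. Three adjuvanted doses could readily produce a titre of around 1,000 through anti-fHbp antibodies alone, even if CBF contributed nothing. Nickel purification cannot remove a covalently attached partner, and repeated titrations would only measure the combined response more precisely.

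To obtain a value for CBF, mice should be immunised with CBF lacking the fHbp partner, using the same adjuvant, schedule and assay conditions as the other ranked antigens. An fHbp-only group would be a useful comparator, but its titre cannot be subtracted from that of the fusion, because fusion can alter immunogenicity and antibodies to two surface antigens can act synergistically.

The existing sera can also be depleted of anti-fHbp antibodies and retested beside mock-depleted sera, with removal confirmed by ELISA. Killing that survives depletion, and is lost on adding soluble CBF or using a CBF knockout, would support a CBF-specific contribution. Testing against an fHbp knockout would be harder to interpret, since the deletion may alter the strain's susceptibility to killing.

No figure should therefore be entered for CBF. The titre of about 1,000 should be recorded against the CBF–fHbp fusion, outside the single-antigen ranking, and CBF should be listed as "not determined".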